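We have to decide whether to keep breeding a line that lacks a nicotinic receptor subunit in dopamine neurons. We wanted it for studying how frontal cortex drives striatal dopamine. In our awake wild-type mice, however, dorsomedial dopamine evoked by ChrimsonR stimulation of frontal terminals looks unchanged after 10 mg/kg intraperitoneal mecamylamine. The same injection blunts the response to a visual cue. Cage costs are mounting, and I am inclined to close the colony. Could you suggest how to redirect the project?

Keep the colony until you have infused mecamylamine directly at the recording site. An injection at your dose can suppress cue responses yet spare optogenetic responses that local delivery would cut by more than half. Your visual control therefore gives false reassurance, and side effects leave little room to increase the dose.

Fit a wild-type cohort with optofluid cannulas, which pair the fiber with an infusion channel. Collect about 7.5 minutes of baseline, stimulating twice a minute. Pump in fresh, filtered mecamylamine (2 µg/µL in sterile saline) at 0.06 µL/min, and repeat the recording once 0.6 µL is in. Give each animal a matching saline day, balancing the order.

Express each post-infusion peak as a percentage of its baseline, keeping both recordings on one scale. If the drug removes clearly more than saline does, your reason for breeding the line stands. Before committing, confirm that evoked acetylcholine survives, because this concentration may also block NMDA receptors and its specificity is unproven. If nothing changes, verify delivery before closing the colony, as these settings are only a starting point.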